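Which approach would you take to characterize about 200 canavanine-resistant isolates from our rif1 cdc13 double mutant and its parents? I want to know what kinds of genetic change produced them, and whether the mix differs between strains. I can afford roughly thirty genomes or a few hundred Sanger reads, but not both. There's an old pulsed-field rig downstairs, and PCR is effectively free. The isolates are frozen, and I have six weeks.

I'd choose PCR followed by Sanger, since thirty genomes are too few to compare spectra. Use one isolate per independent culture, because siblings distort the mix.

Spend two weeks amplifying CAN1, a control locus and several markers along the left arm of chromosome V from every isolate. This separates likely point mutations from insertions, internal deletions and terminal losses.

Then sequence the normal-sized products. CAN1 is about 1.8 kb, so 300 reads cover roughly 100 isolates. If you have more, sample randomly within each strain. Even in cdc13 strains that grow normally, resection from the telomere can reach CAN1, leaving it single-stranded and hypermutable. Check for signs of this in yours by comparing strand bias and multiple mutations between strains.

Meanwhile, run representative arm-loss isolates beside their parents on the pulsed-field rig. A shorter chromosome V suggests telomere addition, and a longer one suggests translocation. Save about thirty reads for junctions.

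Compare classes by Fisher's exact test, and convert proportions to class-specific rates if you have fluctuation data.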